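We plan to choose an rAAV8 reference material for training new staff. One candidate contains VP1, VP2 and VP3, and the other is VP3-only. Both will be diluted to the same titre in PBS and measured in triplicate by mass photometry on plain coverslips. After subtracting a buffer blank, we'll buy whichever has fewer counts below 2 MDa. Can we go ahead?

Your candidates differ in composition, so they may also differ in how they hold on to the surface that detects them. Whenever a sample generates its own background through that interaction, a ranking of purity can turn into a ranking of adhesion. A blank has no particles and cannot show this.

Here, intact capsids repeatedly bind and leave the glass, which is probably why they give broad low-mass counts. Both types unbind when unheated. After heating above roughly 60°C, those with VP1 and VP2 stick and the background drops, whereas VP3-only capsids keep leaving. Your rule could thus reject sound material, or even favour a heat-damaged lot.

Counts below 2 MDa can be mostly artifact, so change the purchasing criterion. Plot each candidate's histogram with negative masses included, and calculate U = unbinding/(binding + unbinding) in mirrored capsid windows. A value approaching 0.5, with spreads on both sides of zero, is a warning. Then compare purity by sedimentation velocity at 230 and 260 nm. If nothing trails the capsids, treat that candidate's broad counts as background.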